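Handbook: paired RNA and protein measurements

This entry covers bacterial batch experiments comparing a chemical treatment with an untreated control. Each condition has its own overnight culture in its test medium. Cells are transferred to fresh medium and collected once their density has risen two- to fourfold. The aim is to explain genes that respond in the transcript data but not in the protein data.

Such a small density increase means that 25–50% of harvested biomass came from the overnight, along with its stable proteins.

1. Quantify the discordant proteins in each inoculum. Stationary controls can build up metabolites that activate the treatment's targets, even beyond treated cultures that have cleared the chemical. Matched media cannot prevent this, and classic starvation genes need not appear.

2. Express treated and control levels, T and C, relative to steadily growing controls. Compute [fT + (1 − f)r]/[fC + (1 − f)], with f as starting over final density and r as the mRNA ratio. This predicts the protein ratio without additional regulation.

3. Look for abundant control protein alongside little mRNA, because that suggests inheritance.

4. Resample after at least log2[(C − 1)/0.1] doublings, ideally from exponential precultures. Support for carryover is indirect, so confirm that the ratios converge.

5. Meanwhile, report the mismatch, the doublings and possible carryover. Reserve post-transcriptional explanations for short-lived proteins or gaps that neither inocula nor dilution resolve, since inheritance explains those poorly.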